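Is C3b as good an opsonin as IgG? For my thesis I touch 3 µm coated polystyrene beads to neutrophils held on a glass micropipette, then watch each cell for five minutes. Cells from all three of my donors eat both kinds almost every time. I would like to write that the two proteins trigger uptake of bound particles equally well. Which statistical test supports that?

No test can support that from these data. Pipette delivery can make the coatings look identical even though, in suspension, many bound C3b beads stay outside.

Shake cells with fluorescent beads at matched opsonin densities, below the uptake plateau. Chill, split, and quench external beads in one half. Within each donor, rank by (Q/U − r)/(1 − r), where Q and U are the background-subtracted mean fluorescence of all neutrophils with and without quencher, and r is the quenched-to-unquenched ratio for free beads. Keep your pipette recordings for describing mechanics.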